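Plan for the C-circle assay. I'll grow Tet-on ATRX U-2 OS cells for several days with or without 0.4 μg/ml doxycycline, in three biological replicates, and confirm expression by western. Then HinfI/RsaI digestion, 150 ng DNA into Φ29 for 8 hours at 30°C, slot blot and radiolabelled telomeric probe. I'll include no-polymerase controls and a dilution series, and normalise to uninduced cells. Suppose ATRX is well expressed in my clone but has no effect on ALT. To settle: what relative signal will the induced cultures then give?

What I'm measuring here is telomeric DNA made when Φ29 extends the self-primed, partly single-stranded C-rich circles. Within the linear range, the signal follows the number of circles in the 150 ng of input. If ATRX leaves ALT alone, a change would have to come from something else that alters circle abundance or its measurement.

My first thought is doxycycline, since only the induced cultures receive it. It can inhibit mitochondrial translation and slow growth, and C-circle production is linked to replication. But 0.4 μg/ml is a modest induction dose, and marked growth effects generally need several micrograms per millilitre or more. To mimic convincing suppression, it would have to remove something like half the circles per unit of DNA, which is unlikely at this dose. Equal DNA input corrects for a smaller cell harvest, and purification leaves essentially no drug to affect the polymerase. Doxycycline-treated parental cells would be a useful addition for attributing any decrease, but I wouldn't predict one.

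I also wonder whether the probe's binding to ordinary genomic telomeres, or saturation of the reaction, could distort the ratio. U-2 OS cells have long telomeres but also abundant circles, so the amplified product should dominate. The no-polymerase controls measure the background, and the dilution series shows whether 150 ng is within range. Either problem would tend to hide a real difference, and neither would create one between equivalent samples.

So I expect the induced cultures to give a relative signal of about 1.0, or 100% of uninduced, with scatter of very roughly 20%. Both sets should be strongly positive and well above their no-polymerase controls, despite the clear ATRX band in the induced cells.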